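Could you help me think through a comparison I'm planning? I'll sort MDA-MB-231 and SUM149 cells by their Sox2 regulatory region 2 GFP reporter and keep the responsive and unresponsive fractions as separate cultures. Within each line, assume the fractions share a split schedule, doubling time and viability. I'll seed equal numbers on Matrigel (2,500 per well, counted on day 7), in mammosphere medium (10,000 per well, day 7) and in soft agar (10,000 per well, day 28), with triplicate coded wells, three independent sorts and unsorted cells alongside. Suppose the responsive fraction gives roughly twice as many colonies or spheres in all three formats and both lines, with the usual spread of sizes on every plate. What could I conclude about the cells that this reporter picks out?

A count on a fixed day depends both on how many cells start a colony and on how quickly those colonies become large enough to score, so I would first ask whether the responsive cells just grow faster. Your fractions share a doubling time and viability, which removes the obvious basis for that. Growth in three dimensions could still differ, but to double the count it would have to carry a large share of colonies across the size threshold. You would then expect larger responsive colonies and an excess of undersized ones in the unresponsive wells. The usual size spread on every plate, and a similar ratio at 7 and 28 days, make that unlikely.

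The other possibility is aggregation. At 10,000 cells per well, mammospheres need not be clonal, and stickier cells could give different counts. That could affect the sphere result appreciably, but soft agar holds cells apart, so aggregation after seeding would not explain the same twofold difference there. Agreement across formats with different weaknesses is the strength of your design.

You could therefore conclude that, in both lines, the reporter enriches for cells able to initiate colonies and spheres, including without anchorage, by about twofold under these conditions. Unsorted cells should fall between the fractions, nearer whichever makes up most of the population. This is enrichment, since the unresponsive cells also form colonies and most responsive cells may not. It is reasonable to describe it as greater in vitro clonogenicity, consistent with a stem-like phenotype. Claims about long-term self-renewal, tumour initiation or dependence on Sox2 itself would need serial passage, limiting-dilution transplantation or Sox2 perturbation, respectively.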